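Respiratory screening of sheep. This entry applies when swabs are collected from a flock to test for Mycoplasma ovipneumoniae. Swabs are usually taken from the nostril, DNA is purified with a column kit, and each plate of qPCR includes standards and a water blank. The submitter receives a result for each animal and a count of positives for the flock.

1. Test every extract both neat and at 1:10. Inhibition can survive the column and blank out neat wells, so dilution may reveal severalfold more positives.
2. Accept specific amplification in either well, because weak, uninhibited samples can disappear on dilution.
3. Check the benefit locally, as evidence is limited. Revert to neat if dilution rescues nothing and adds about 3.3 cycles.
4. Request nasopharyngeal swabs, which provide more target, less background DNA and less inhibition. Nasal swabs can miss most carriers even when diluted, so their negatives never clear an animal.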